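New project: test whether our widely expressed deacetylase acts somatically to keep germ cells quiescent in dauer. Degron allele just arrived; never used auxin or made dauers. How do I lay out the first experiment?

Make dauers with daf-2(e1370), deplete from hatching, and count germ cells. Start early because quiescence is established during dauer entry, and sealed, nonfeeding dauers may take up auxin poorly.

1. Cross the degron into daf-2 with eft-3p::TIR1, maintaining stocks at 15°C. Keep siblings lacking either TIR1 or the degron.
2. Add IAA to 1 mM in cooled NGM from a 400 mM ethanol stock, and pour ethanol-only controls. Store plates dark and seed with concentrated OP50.
3. Put bleached eggs from all three strains on both plate types at 25°C. Include daf-2; aak-2 as a positive control for excess germ cells.
4. Check depletion before and during dauer. With auxin from hatching, eft-3p can strongly deplete germline protein too, making a germline role look somatic. Labs differ on this, so measure your protein in germ cells against siblings lacking TIR1, subtracting background from those lacking the degron.
5. At 72 and 96 hours, DAPI stain and count germ nuclei blind in 20 to 30 dauers per condition, repeating three times. Expect a few dozen in controls.

Confirm dauers by their alae and survival in 1% SDS for 30 minutes, but stain unselected animals, since depletion might make them SDS sensitive.

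Extra germ cells only with degron, TIR1 and auxin support a somatic role provided germline protein is preserved. Otherwise the site is unresolved. Follow up with sun-1p::TIR1, to test whether germline loss is enough, and individual somatic drivers, checking germ cell levels with each. If early depletion blocks dauer formation, start auxin in L2d, and if daf-2 might mask the effect, use daf-7(e1372) or pheromone.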